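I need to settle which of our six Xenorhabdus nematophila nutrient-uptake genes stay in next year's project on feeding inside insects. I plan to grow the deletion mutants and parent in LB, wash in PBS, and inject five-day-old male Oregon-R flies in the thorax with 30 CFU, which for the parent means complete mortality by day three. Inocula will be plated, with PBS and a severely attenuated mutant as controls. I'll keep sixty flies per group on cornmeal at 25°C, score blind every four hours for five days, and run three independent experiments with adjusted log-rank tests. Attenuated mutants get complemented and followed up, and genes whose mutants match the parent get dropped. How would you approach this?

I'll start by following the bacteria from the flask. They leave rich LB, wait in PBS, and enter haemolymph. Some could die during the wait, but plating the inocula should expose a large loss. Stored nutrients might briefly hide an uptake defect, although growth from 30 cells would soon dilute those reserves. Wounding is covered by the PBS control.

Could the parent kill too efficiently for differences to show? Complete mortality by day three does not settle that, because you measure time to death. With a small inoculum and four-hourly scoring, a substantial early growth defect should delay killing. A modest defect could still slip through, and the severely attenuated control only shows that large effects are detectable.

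That gap matters, because modest defects are what I would expect from deleting single uptake genes when haemolymph offers several foods, and you intend to discard genes on a negative result. So what would make a modest defect visible? If the inoculum comfortably outruns the fly's defences, a slightly impaired strain may outrun them too and kill at nearly the same time. Near the dose where the parent sometimes fails, the same handicap could decide whether a fly lives. I should therefore judge the dose by its outcome, and complete mortality gives no assurance that 30 CFU is near that boundary.

Smaller inocula are noisier, but at an average of 10 cells fewer than one fly in ten thousand would receive none by chance. A slight underdose could mimic attenuation there, which your plating and independent repeats should expose.

I would keep the design and add a second, lower dose. Step the parent down about threefold at a time until a few of the sixty flies survive, then test all strains alongside it at that dose and at 30 CFU for the full five days. Complement mutants that kill more slowly or leave more survivors at either dose, and drop a gene only when its mutant matches the parent at both.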